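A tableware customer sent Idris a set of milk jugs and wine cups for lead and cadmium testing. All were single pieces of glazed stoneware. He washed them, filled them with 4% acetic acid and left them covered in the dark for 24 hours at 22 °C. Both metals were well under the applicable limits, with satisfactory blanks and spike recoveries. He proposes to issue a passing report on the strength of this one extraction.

**Reviewer's comments**

Milk and wine contact, backed only by an acid test, would concern me if these articles were rubber, polyurethane or thermoplastic elastomer. Those materials can shed far more lead or nickel into 50% ethanol than into acetic acid, possibly because ethanol draws out organic additives that carry metals. For them, I would ask for both extractions and use the larger figure for each element.

These jugs and cups are glazed stoneware throughout, with no elastomer seal or lining. A fired glaze is an inorganic glass, so it contains no polymer or organic additives for ethanol to act on. Its lead and cadmium are leached by acid attack on the surface, which is why the established ceramic test uses acetic acid, including for vessels intended for milk or wine.

Idris used the standard concentration, time and temperature, and his controls support the measurements. I see no need for an additional liquid. He can issue the passing report, stating the extraction conditions and the limits for these categories of vessel.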